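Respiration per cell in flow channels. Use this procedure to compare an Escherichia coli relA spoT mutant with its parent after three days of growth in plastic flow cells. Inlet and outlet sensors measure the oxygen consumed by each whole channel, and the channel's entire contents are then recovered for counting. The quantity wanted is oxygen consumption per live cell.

Whether cells are attached matters when images of a (p)ppGpp mutant's residual aggregates are scored as biofilm, because including loose cells or flushing off fragile growth could misstate the defect. Here the sensors cover the whole channel. Loose and attached cells both respire, so both belong in the denominator.

1. Record inlet and outlet oxygen at the growth flow once readings settle, since the calculation assumes a steady state.
2. Repeat with a sterile channel, because oxygen can pass through plastic and tubing.
3. Multiply each inlet-minus-outlet concentration by the flow rate and subtract the blank's value. This gives the consumption due to cells.
4. Clamp the channel, collect its liquid, and pool that with the material recovered from the walls. Discarding a rinse would lose cells that contributed to the reading.
5. Disperse the pool and count live cells by the same method for both strains, since clumps lower the count.
6. Divide consumption by the total live count, and report that single figure for each channel, with no preliminary flush.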